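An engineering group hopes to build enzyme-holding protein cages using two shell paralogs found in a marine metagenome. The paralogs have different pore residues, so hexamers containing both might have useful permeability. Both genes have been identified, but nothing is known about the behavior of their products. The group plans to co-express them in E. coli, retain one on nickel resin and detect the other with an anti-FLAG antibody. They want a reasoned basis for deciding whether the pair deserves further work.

Begin with what the resin collects. Let B be the number of hexamers captured through the His-tagged bait, f the fraction containing partner, and n the average number of detectable FLAG-tagged partners in each mixed hexamer. Within the blot's linear range,

signal ∝ B × f × n.

The group cares about f, but B and n also depend on the construct. Cleavage can remove a tag, and an aggregating partner can pull bait into the pellet. Tags might also alter assembly itself. Thus the default of tagging both C-termini can yield little signal from compatible proteins. Synechocystis CcmK4 illustrates this, since it appears to be proteolysed when C-terminally tagged and reports CcmK3 binding better with His at its N-terminus and FLAG at the C-terminus of CcmK3.

The procedure follows from these terms.

1. To find threats to B and n, express each paralog alone, with a short tag at each end in turn, and look for extra bands and insolubility. Retain insoluble versions, as the other subunit may rescue them.
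2. Because the product cannot be predicted from single proteins, co-express all four pairings of tag positions side by side. This matters most. Use a separate T7 promoter and terminator for each gene, grow at 37°C, and induce for three to four hours with 0.2 mM IPTG.
3. Because the proportionality constant is unknown, co-express His-tagged bait with FLAG-tagged bait as a reference for efficient mixing.
4. Estimate B on a stained gel before reading the blot. When B is near zero, the signal vanishes whatever the value of f.
5. Commit to the pairing that combines plentiful, intact bait with the strongest FLAG band.

Treat the formula as a guide to reasoning, since these comparisons are qualitative and no general rule favors opposite ends. Confirm a promising pair by isolating the mixed hexamer in native mass spectrometry and releasing both monomers. Incorporation into cages will need its own test.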